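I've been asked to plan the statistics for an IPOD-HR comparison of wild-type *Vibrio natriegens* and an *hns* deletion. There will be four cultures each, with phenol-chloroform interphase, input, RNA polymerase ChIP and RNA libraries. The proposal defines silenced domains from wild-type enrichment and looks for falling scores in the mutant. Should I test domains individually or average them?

Either test inherits a list drawn from a single recovered fraction. When recovery differs among kinds of target, a whole kind can drop out, however many replicates I have. I'm reminded of flushed brain sections, which miss early clots, probably because those rinse away.

If H-NS complexes similarly escape the interphase, I'd be testing the wrong regions and might conclude that the deletion does little.

In *V. cholerae*, AT-rich acquired DNA overlapping H-NS binding often scores negative, probably through partitioning, while positive domains are GC-richer and enriched for metabolic genes. I can only suspect that here, so I'll inspect known silenced islands first.

I'll call wild-type domains of both signs, requiring negative ones to be depleted before polymerase subtraction. Within those boundaries I'll test each domain individually, since only some may respond. Losing a protein that causes depletion should raise the score, so I won't demand a fall. My main test will be increased polymerase occupancy and transcripts.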